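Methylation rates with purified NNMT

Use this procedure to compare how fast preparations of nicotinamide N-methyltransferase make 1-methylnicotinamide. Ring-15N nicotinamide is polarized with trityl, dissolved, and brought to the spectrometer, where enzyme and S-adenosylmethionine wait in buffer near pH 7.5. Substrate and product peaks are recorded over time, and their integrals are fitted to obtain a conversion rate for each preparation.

1. Protect the substrate in transit. On at least one instrument, its ring signal survives transfer at pH 12–13 but disappears in neutral buffer, which could make active enzyme look inactive. The methylated product tolerates neutral transfer, but here it inherits its polarization from the substrate.
2. Dissolve about 50 mg of sample in 4 mL of 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. This pH 13 medium keeps the journey basic.
3. Neutralize at the magnet, before the solution meets the enzyme. Add about 10 μL of concentrated HCl per 500 μL, shake vigorously for about 4 seconds, then inject and acquire immediately. Calibrate the acid on unpolarized solution, because overshoot is easy.
4. Plan on keeping only about a fifth of the polarization, and sometimes far less, since neutralization is costly.
5. Test both routes without enzyme, as findings are mixed across labs. Match batch, EDTA, volume, path and delay, neutralize the basic sample, and verify final pH.
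6. Assay by the neutral route if its signal is usable and no weaker. Use base if it is clearly better and leaves enough to fit the product curve.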